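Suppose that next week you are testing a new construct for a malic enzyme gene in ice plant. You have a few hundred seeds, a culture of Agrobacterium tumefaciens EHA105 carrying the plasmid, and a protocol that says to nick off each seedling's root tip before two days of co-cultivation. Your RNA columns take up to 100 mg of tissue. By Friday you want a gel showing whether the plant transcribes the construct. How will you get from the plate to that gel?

The decision that matters most is which organ goes into the tube, and it should be the cotyledons. Your instinct will be to collect the root you cut. Yet with this strain, young ice plants express mainly in cotyledons, occasionally in hypocotyls, and not in roots as far as GUS staining can tell. Roots risk a false negative, and whole seedlings probably dilute the signal. Cutting does raise the transformation rate, perhaps because wound compounds stimulate the bacteria, although that explanation is untested.

First, induce the bacteria in acidic AB-MES medium with 200 µM acetosyringone, and infect three-day-old seedlings with their root tips removed. Five days old is nearly as good, but at a week expect very little.

Second, infect a parallel batch with intron-containing GUS, ideally using your own strain and promoter, and stain those seedlings whole. Bacteria cannot splice the intron, so blue tissue reflects plant expression. This check matters because the evidence for the pattern is thin, and RT-PCR might find root expression that staining misses.

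Third, after co-cultivation and one recovery day, cut off the cotyledons, blot them and freeze them immediately.

Fourth, size your pools by weighing spare cotyledon pairs beforehand. The number of seedlings is n = target mass / mass per pair, staying below column capacity. If you want 60 mg and a pair weighs 2 mg, take thirty. Expect about three quarters to contribute expressing cotyledons, and substitute your own staining rate once you have it. That fraction counts seedlings, and the fraction of cells may be far lower.

Fifth, amplify a plant reference transcript alongside the transgene, with no-RT and plasmid controls. If only the reference amplifies from your cDNA, look at the stained batch before blaming the construct. And if you ever change the plant, strain or delivery method, map expression again.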